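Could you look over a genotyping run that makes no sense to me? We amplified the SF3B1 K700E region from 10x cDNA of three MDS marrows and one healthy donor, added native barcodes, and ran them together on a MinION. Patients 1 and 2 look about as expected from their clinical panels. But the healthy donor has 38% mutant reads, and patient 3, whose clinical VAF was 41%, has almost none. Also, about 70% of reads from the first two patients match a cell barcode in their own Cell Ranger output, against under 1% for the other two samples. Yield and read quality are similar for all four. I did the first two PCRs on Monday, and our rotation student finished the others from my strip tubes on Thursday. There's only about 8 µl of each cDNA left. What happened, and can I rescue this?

Most likely the healthy donor and patient 3 were swapped on Thursday, perhaps through a reversed strip or exchanged native barcodes. That explains both the exchanged genotypes and the failed cell barcode matches, whereas simple contamination wouldn't remove patient 3's mutation.

You can test this without using any cDNA. Match each sample's reads against all four Cell Ranger filtered barcode lists. If the donor's reads match patient 3 at around 70%, and vice versa, the swap is confirmed. Relabel them, document the correction and rerun the cell assignment. There's no need to resequence.

Check the sample sheet and go through the tube order with the student, since you need to know whether the remaining cDNA is also mislabelled. After reassignment, the donor should show only background mutant reads.

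If both samples instead match patient 1 or 2, suspect carryover from Monday's PCR or the wrong source tubes. If they match nothing, check that you used the right Cell Ranger outputs and that Thursday's primers retain the cell barcode and UMI.

Only repeat the PCR if reanalysis can't rescue them. Use 1 to 2 µl of cDNA, fresh reagents, individually labelled tubes and a no-template control, working away from amplified products. If that is too little input, a few cycles with the 10x cDNA primers will stretch the stock.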